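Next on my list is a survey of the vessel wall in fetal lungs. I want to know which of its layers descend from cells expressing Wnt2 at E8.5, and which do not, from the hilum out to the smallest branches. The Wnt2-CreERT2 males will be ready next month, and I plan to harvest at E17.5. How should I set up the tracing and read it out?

My biggest decision is the reporter, and it should be R26R-EYFP. Under these conditions it typically marks over ten lung cells for every one marked by mTmG, probably through readier recombination. With mTmG I could overlook the sparsely labeled distal endothelium and wrongly conclude that the lineage stops short of the capillaries.

I still cannot count on marking every descendant. Wherever a layer looks empty, I will take confocal stacks through 150 μm slices stained for that cell type, using endomucin for the distal endothelium.

Should I then want to rule a layer out, I will breed the males to EYFP/mTmG females to get both reporters among siblings. Two or three litters will get tamoxifen, and one will go without as my leak control. Flow cytometry with separate GFP and YFP filters will give me totals, and matched imaging will cover the layer itself. If the controls are clean, label with either reporter establishes the fate, while two blanks only strengthen the case against it.

I am requesting EYFP females today, and empty layers go into my table as "not detected".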